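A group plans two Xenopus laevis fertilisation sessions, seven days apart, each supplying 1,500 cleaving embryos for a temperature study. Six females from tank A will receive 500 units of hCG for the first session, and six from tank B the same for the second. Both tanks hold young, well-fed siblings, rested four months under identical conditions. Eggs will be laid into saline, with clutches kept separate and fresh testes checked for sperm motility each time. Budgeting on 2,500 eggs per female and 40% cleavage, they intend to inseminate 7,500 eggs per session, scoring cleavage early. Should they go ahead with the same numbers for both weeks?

Six females at 2,500 eggs each should supply about 15,000 eggs, of which the group needs to inseminate half. At 40% cleavage, those 7,500 eggs give 3,000 embryos against a requirement of 1,500. Each session can therefore tolerate half the expected egg yield and, at the same time, cleavage falling to 20% before it comes up short.

The two weeks use different animals from different tanks, so the question is whether tank B can stand in for tank A. Differences in age, nutrition, ancestry or time since ovulation could make that unsafe, but these are young, well-fed siblings rested for four months under identical conditions. No female is being induced again after only seven days, so depletion does not affect the second session. The hCG dose is ordinary and the same for both groups, and a week is too short for seasonal drift to be a serious concern. An unnoticed tank effect is possible, but nothing suggests one large enough to consume the margin.

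Variation between individual females is much more likely, since some lay little and others produce poor eggs. Here, three average layers would supply all the eggs to be inseminated, and keeping clutches separate prevents a bad one from being hidden in a pool. Even if half the inseminated eggs failed entirely, the remainder at 40% would just meet the target. Sperm quality could affect every clutch together, but fresh testes and a motility check on each occasion address that shared risk. Eggs also lose fertility with time after laying, which collection into saline slows, and early cleavage scoring will expose a weak batch while spare eggs may still be usable.

The plan already allows for the variation that can reasonably be expected, and there is no basis for budgeting the second week differently. They should go ahead with six females and 7,500 inseminated eggs in both sessions.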